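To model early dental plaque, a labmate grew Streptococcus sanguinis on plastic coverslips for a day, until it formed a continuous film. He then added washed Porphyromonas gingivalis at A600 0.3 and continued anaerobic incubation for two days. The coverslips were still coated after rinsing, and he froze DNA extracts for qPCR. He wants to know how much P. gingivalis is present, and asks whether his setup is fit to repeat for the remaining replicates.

The setup is reasonable, and he should repeat it at 0.3. That density would be a concern if P. gingivalis had to build a biofilm by itself on bare plastic over several days. There, limited observations suggest that heavy seeding can leave little attached, and 0.01 is the better starting point. His cells, however, arrived on a day-old streptococcal film. Adding them at 0.3 is a workable practice for that situation, so there is no reason to borrow the lower figure.

He should keep the timing, medium and rinse the same across replicates, then run species-specific qPCR for both organisms against standard curves. Dividing the P. gingivalis cell estimate by the sum for both species gives its share. He can expect a small minority, on the order of a few percent, and should not take that as a sign of failed seeding. Crystal violet would not answer his question because it stains both partners. His report should note that the DNA counts include dead cells and extracellular material.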